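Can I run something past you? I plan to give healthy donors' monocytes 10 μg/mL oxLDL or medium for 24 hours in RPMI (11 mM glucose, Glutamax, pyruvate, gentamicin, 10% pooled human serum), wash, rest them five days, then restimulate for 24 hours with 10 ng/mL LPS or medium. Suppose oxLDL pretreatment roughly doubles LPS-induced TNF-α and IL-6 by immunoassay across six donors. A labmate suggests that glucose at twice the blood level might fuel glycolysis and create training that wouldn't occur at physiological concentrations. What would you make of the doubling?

Let's start with what differs between the wells. Each donor's cells get the same medium, serum, rest and LPS challenge, and only the first day's oxLDL changes. Glucose at 11 mM is present in both arms, so it cannot produce the doubling by itself. For your labmate to be right, we would need an interaction in which oxLDL trains cells at 11 mM but essentially fails at about 5.5 mM.

That is a fair thought, because trained monocytes do rely on increased glycolysis. But how much extra flux would we get from the extra glucose? Their main transporters, GLUT1 and GLUT3, are half-saturated at roughly a few millimolar, and hexokinase at far less. At 5.5 mM the cells are already well supplied, and flux depends largely on transporter abundance, enzyme regulation and demand. Doubling glucose should therefore give much less than double the glycolysis. High glucose can promote inflammatory responses, so we might see some change in the size of the effect, but we have little reason to expect an on-off threshold between these concentrations.

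We might also ask whether we are just measuring secretion left over from the oxLDL exposure. The wash and five-day rest make that unlikely, and your medium-only restimulation wells test it directly. To explain the doubling, the pretreated cells would have to release about as much cytokine without LPS as the controls do with it, whereas we expect them to be near baseline.

So we would read the doubling as oxLDL-induced training, meaning that a brief exposure has left these cultures more responsive to a later LPS challenge. The glucose concentration does not undermine that reading, and the plan can go ahead in standard RPMI. A 5.5 mM arm would be useful if glucose dependence became a question in its own right, and we would expect the enhancement to persist there.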